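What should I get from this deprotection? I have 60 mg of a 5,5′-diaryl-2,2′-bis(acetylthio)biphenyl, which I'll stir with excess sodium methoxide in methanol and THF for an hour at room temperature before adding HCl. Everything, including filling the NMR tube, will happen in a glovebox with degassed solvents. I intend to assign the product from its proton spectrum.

The usual concern would be oxidation to the cyclic disulfide, which your exclusion of oxygen takes care of.

You are also counting on a reagent to do exactly one thing, and unnoticed side chemistry can produce convincing substitutes. Even a simple amine base can bring along aldehydes that convert peptides into heavier forms. Your skeleton has such a hazard: its bis(methylthio) version, heated to 160 °C with excess sodium tert-butylthiolate in DMF, can shed a sulfur and become mainly dibenzothiophene. There, one counts sulfurs first and watches for deshielded bay protons.

However, that requires breaking an aryl–sulfur bond. Your sulfurs carry acetyl groups, which methoxide removes at room temperature by attacking the carbonyl. This is ordinary thioester cleavage, and it leaves the bonds to the rings intact.

Expect the dithiol, and proceed as planned. Assign it from the loss of the acetyl singlet and the appearance of two equivalent SH protons.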